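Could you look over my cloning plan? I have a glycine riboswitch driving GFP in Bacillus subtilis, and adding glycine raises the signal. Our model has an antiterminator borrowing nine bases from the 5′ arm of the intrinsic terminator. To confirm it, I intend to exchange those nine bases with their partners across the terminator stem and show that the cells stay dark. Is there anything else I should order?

Order smaller mutants and a terminator control for each. Nine exchanges could leave your cells bright, because flipped pairs can weaken a terminator even with pairing, GC content, and the U-tract preserved. As few as four at the loop end can do it. That figure rests on one terminator, so find your own limit.

1. Flip one, two, three, and then more shared pairs, making separate series from each end.
2. Rebuild every mutant and the wild type without the aptamer or the antiterminator's upstream strand. These controls matter most, since they reveal whether each terminator still works.
3. Measure them alongside the full switches, with and without glycine.
4. Calculate readthrough as (F − B)/(C − B), where F is terminator-only fluorescence, B is cellular background, and C comes from a matched reporter lacking a terminator.
5. Keep mutants whose readthrough is near wild type, given your replicate scatter and induction range.

Your model gains support if the smallest effective mutants in both series stay dark despite glycine. A bright mutant with a leaky control does not count against it.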